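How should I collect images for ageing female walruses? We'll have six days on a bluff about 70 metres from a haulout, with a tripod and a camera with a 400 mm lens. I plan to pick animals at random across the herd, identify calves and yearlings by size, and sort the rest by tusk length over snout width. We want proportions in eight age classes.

Best answer: You'll be reading a length off a flat picture of something that is free to swivel. Anything leaning toward or away from a lens appears at its true length times the cosine of the lean, so the error is always a shortening, and more subjects won't average it away.

A walrus that lifts her chin shortens her tusks on screen while her snout stays just as wide. At 25 degrees, a ratio of 0.70 reads 0.63, moving her from 6–9 years to 4–5. Your herd would come out too young.

Even a still that looks well posed often hides such a tilt, so shoot video, ideally 40 seconds either side of the frame used to pick animals. Search it for every animal, however good the first view seems, and measure where the tusk is most nearly perpendicular to your line of sight. On limited evidence, expect this to alter about a third of eight-class assignments, but only about 5% of broad ones. Wherever you can get only one still, use 0–2, 3–5 and 6+ years, and state that the ages probably skew young.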